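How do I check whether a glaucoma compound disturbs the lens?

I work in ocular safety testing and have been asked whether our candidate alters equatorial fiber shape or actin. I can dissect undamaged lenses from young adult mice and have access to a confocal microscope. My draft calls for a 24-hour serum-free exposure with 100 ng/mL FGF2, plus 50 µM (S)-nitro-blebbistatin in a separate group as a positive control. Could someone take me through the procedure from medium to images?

Your most important change is to cut FGF2 to **1 ng/mL**. The 100 ng/mL figure belongs to epithelial explant differentiation. In whole lenses, as little as 5–25 ng/mL suppresses basal protrusions beyond what maintenance requires and packs the tips more tightly. A compound that does the same could then look harmless. Do keep some FGF2, because without it packing deforms and extra protrusions and stress fibers appear.

1. Prepare M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. To each 10 mL, add 10 µL of 1 µg/mL FGF2 made in PBS with 0.1% BSA. Use this for every group.
2. Lower nitro-blebbistatin to 40 µM, since 50 µM makes fibers look abnormal. Other blebbistatins need their own titration.
3. Run a dilution series of your candidate in this medium. Record where toxicity begins, and assess specific shape effects below that level. Keep DMSO equal across groups, at up to 0.2%.
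4. Fix some lenses immediately as references. Incubate the rest for 24 hours at 37°C in 5% CO₂.
5. For all lenses, fix in 10% neutral buffered formalin for three hours to overnight. Stain overnight at room temperature with phalloidin and Hoechst in PBS containing 1% Triton X-100.
6. Line up vehicle and reference images at the fulcrum, where the youngest fibers are anchored apically. Those fibers should have smooth hexagonal bases, and slightly older ones should extend lamellipodia posteriorly.
7. Read spikes and stress fibers among the hexagons as a sign of insufficient active FGF2, and compressed tips with lost lamellipodia as a sign of excess. In either case, test 0, 0.5, 1 and 5 ng/mL and adopt the dose nearest the reference.
8. Confirm in optical sections that the positive control has shorter fibers and apically displaced nuclei. Then compare your candidate with vehicle in each zone.

The evidence behind these doses is thin and largely visual, so repeat the reference check with each FGF2 batch. Even 1 ng/mL may reduce normal lamellipodia, and longer exposures or other species would need their own validation.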